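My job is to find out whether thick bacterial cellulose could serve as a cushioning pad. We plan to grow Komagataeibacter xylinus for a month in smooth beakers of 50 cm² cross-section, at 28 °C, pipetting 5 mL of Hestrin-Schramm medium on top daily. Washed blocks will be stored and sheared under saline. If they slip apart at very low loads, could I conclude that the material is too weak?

Drying during the test is the obvious worry with a hydrogel, but these blocks stay immersed.

I'm less easy about building a specimen at a surface that rises daily, with nothing holding the part already made. A floating layer gains weight, an addition submerges it, and growth begins afresh overhead. The old and new layers need never join.

Our 5 mL is only 1 mm of depth, but that is enough to start a separate sheet every two or three days. My rig would be sliding wet sheets across each other, and I'd reject the material without ever having tested a continuous piece of it.

So the first pellicle has to be anchored. I'll hang woven stainless mesh from each rim, rigid and level, and fill with inoculated medium until the meniscus meets it. The openings should be near 1 mm so that cellulose grows into them. At about 0.2 mm it doesn't attach, and at 2 mm more is lost on peeling. Once the pellicle has formed, I'll start the 5 mL feeds. At harvest I'll cut vertically and confirm that the laminations are bonded before any block goes on the rig.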